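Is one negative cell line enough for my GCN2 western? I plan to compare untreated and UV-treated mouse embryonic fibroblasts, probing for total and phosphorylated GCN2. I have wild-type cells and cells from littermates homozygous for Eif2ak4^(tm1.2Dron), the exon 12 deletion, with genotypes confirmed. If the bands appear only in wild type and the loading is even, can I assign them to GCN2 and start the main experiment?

Yes, that control is enough. The time to worry is when a supposed knockout carries a splice-site substitution and its reputation rests on a blank from another cell type or antibody. The Atchoum allele of GCN2 is an example. It was reported to lack the protein in macrophages, yet its embryonic fibroblasts show a band, probably because the damaged donor still permits some productive transcripts.

Your cells carry the exon 12 deletion, so their null status doesn't depend on how badly a splice site works. Fibroblasts of this genotype show neither total nor phosphorylated GCN2, whether or not they receive UV. They are the very cells that someone with a doubtful allele would borrow for comparison.

Load equal amounts of both genotypes under both conditions, keep them on the same membrane for each antibody, and image them at the same exposure with your usual loading control. If bands of the expected size appear in wild type and are missing from the deletion, assign them to GCN2 and start your experiment.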